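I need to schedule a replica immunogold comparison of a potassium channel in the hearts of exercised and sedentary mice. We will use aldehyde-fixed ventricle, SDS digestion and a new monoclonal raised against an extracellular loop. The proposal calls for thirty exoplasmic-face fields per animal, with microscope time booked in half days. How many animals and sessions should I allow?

Any number I give will rest on counts from one surface, and that surface seems to have been picked from the immunogen alone. Replication narrows random error, but it does nothing for a sample taken in the wrong place. If the label lies elsewhere, I'll just be estimating background more precisely.

Here, that would mean thirty nearly empty fields per heart, a meaningless variance estimate, and possibly a false conclusion that exercise changes nothing.

Extracellular epitopes do normally label the exoplasmic face. Yet K57/1, made against an outer loop of Kv4.2, gives specific label on the protoplasmic face in fixed rodent brain. With no known mechanism and only that example, I have grounds to check our antibody in heart, but none to expect a reversal.

So I'll book only a pilot for now, with exactly the fixation intended for the main series. I'll photograph both faces, compare the distribution with that of an antibody against an intracellular part of the channel, and carry knockout ventricle through the same steps. Permeabilized sections developed with peroxidase should show independently which compartment is labeled.

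The face to count will be the one whose label depends on the channel and follows the second antibody's distribution, even if that means amending the proposal. I'll calculate animal numbers from the variation between mice on that face, and sessions from how long its fields take to find.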